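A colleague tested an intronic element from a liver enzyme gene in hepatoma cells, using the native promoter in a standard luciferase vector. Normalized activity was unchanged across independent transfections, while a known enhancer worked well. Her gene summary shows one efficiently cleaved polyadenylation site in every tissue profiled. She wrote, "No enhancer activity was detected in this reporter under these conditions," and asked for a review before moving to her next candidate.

Her conclusion stands. A flat reporter can mislead when a gene has alternative 3′UTRs and a weak proximal polyadenylation site, because an enhancer might improve cleavage there while the vector's strong SV40 site masks the benefit. Her gene has a single site that already works efficiently, so there is no weak site to assist and no isoform choice to shift. The ordinary ratio of normalized activity with and without the element answers her question, and the positive control shows that the assay worked. She should keep her wording and move on.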